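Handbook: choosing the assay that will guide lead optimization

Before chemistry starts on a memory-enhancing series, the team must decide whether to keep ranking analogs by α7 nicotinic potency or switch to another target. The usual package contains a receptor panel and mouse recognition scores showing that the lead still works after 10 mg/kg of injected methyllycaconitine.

That methyllycaconitine dose may leave roughly five sixths of brain α7 receptors available, so the package cannot justify switching.

1. Keep the α7 assay for now, because agonists can work through few receptors.
2. Measure forebrain α7 radioligand binding after matched blocker dosing, because evidence is sparse and differs among laboratories. Occupancy equals 1 − treated/vehicle specific binding.
3. Retest with a verified, nearly saturating blocker, such as subcutaneous NS-6740 at 10 mg/kg, including blocker-only and known-agonist controls.
4. Consider switching only if the benefit persists, since persistence is now informative.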